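Zero BMP4 in the second stage: that is the best dose for turning some rhinoceros stem cells into germ-cell precursors. The first stage already includes this growth factor and may provide all they need. I would have used that winning condition as my negative control.

I have also been reading about binding proteins whose melting temperature fails to rise with their true ligand until they are dialysed repeatedly. They probably come out of the production host occupied. What seems to connect the two is an exposure that precedes the official treatment.

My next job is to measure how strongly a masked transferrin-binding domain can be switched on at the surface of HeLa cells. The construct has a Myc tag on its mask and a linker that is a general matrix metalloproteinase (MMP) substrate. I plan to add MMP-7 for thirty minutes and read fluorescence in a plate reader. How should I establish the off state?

My equivalent of that earlier exposure is the whole expression period. If HeLa cuts the linker during it, my off state will be partly on, and I will report too small an activation. I cannot borrow the stripping remedy, since rinsing won't put a mask back.

This is only a suspicion for HeLa. What is known is that HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can unmask such a construct nearly completely, and even there the findings vary by lab. Marimastat leaves residual activity in those cells, while a knockout of all five can clear it, so I won't define zero by inhibitor alone.

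I will define it with a length-matched linker for 3C protease, and blot the undigested MMP version for a lower band lacking Myc. If there is no such band and the baselines agree, ordinary HeLa will do. Otherwise I will profile the entire MMP family by RT-qPCR, delete the expressed candidates, and require the clone to reach the 3C baseline.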